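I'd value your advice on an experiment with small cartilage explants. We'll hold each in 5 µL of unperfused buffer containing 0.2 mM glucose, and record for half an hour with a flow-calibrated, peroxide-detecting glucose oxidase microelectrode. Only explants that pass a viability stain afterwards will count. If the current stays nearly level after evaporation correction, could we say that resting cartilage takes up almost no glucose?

Most readers would suspect dead tissue, but your stain answers that. I would look instead at the way your probe manufactures the thing it senses, in liquid that is never replaced. In such an arrangement, a growing stock of product can offset a shrinking supply of substrate, and the two changes pass for no change.

For you, the stock would be hydrogen peroxide and the supply glucose, so active cartilage could appear inert. I can't say that it will. Spheroid setups differ in this respect, for reasons that haven't been tested.

Before making the claim, establish whether retained peroxide is breaking your calibration. Add a hydrogel-coated electrode without enzyme to each drop, and record cartilage-free drops under identical conditions. Your reading is reasonable if that electrode stays nearly silent relative to the glucose signal and the corrected blanks return 0.2 mM.

Should the peroxide signal be large, extend the recordings until the slow decay is clear, usually hours, and treat peroxide as a second species. Fit the corrected current with two exponentials, assigning one by a separate measurement of peroxide clearance. Subtract the enzyme's contribution from the other to estimate uptake, and verify it with a glucose assay on the recovered buffer.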